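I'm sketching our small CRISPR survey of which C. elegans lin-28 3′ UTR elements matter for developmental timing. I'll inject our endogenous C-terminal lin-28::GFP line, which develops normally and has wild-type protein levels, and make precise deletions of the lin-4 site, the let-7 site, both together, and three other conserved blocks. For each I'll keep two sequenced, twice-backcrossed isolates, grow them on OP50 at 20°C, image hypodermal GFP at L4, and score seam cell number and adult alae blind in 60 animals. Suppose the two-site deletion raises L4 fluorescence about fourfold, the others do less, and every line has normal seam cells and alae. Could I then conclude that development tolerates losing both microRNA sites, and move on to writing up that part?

Your conclusion rests on an absent phenotype, so I'm asking what could hide one. Two sequenced, backcrossed isolates make a chance suppressor unlikely. Sixty animals scored blind could miss a rare defect but hardly a substantial one, and seam number and alae are the right readouts, since persistent LIN-28 should cause repeated L2 divisions and delayed differentiation. Could the deletions simply have failed to relieve repression? The fourfold rise argues against that, although L4 imaging doesn't tell you the level when the earlier fates were chosen.

That leaves the protein being overproduced, which in every line is LIN-28::GFP. The parent develops normally with wild-type protein levels, so the fusion has enough activity for its usual early job. But your experiment asks whether the protein left at later stages is active enough to delay development. A partly weakened fusion could pass the first test and still fall below that second threshold, particularly as fourfold above a nearly extinguished L4 signal may not be much protein. Loss of lin-28 is recessive, so normal development can evidently conceal a sizeable drop in gene dose. Fluorescence measures abundance and cannot settle this, and all your isolates share the tag.

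This matters because failure to turn LIN-28 down is just what would be expected to retard development. Other layers of repression may really provide enough buffering, but a tag that blunts the protein would give you the same results.

So I wouldn't write up the general claim yet. I'm confident you would have shown tolerance in the GFP line, while masking by the tag remains an untested risk. Make the same two-site deletion in untagged N2 and score seam cells and alae alongside the tagged version. If those animals are normal too, write that these timing events tolerate losing both sites at 20°C.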